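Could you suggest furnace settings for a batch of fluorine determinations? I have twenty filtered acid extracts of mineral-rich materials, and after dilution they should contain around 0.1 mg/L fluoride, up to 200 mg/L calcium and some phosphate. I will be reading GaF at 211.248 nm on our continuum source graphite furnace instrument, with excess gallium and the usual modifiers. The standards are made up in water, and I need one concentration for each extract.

Most people would first turn up the heat to break down calcium salts, but that activates interferences. Calcium that is harmless at 1300 °C can lower recovery by roughly 20% at 1600 °C, probably through CaF formation, and phosphate's positive bias grows too. Your standards will reveal neither effect.

Instead, scan vaporization from 1000 to 1600 °C with a standard and an extract, and work just above the signal maximum, typically at 1300 °C. Evidence for the size of these effects is limited, so confirm recovery with and without your calcium and phosphate levels.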